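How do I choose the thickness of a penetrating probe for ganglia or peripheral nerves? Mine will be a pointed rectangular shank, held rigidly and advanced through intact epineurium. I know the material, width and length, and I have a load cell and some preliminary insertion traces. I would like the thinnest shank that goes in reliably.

Size it as though the tip were free to move sideways. The usual buckling calculation treats the tip as pinned, with K = 0.7. On a curved sheath, however, it can skate, and the tissue can roll even after it catches. Shanks with a severalfold margin on that calculation can still buckle. The fixed-free baseline, K = 2, requires about eight times the bending stiffness, or twice the thickness.

1. Measure the peak penetration force F in your tissue, near your intended cross-section. Use shanks too stiff to buckle, because flimsy ones register only the easy entries.

2. Require π²EI/(2L)² to exceed F. Here E is Young's modulus, L is the unsupported length, and I is the smallest second moment of area, wt³/12 for width w and thickness t.

3. Solve t = [12F(2L)²/(π²Ew)]^(1/3). For example, silicon at 169 GPa, 2.5 mm long and 100 µm wide, needs about 36 µm to carry 25 mN. Pinning would suggest only 18 µm.

4. Update F for that thickness and recalculate, since thicker shanks need more force. Then add a separate margin for force scatter and fabrication tolerance.

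5. If the result would damage too much tissue, shorten the shank, choose a stiffer material, or add a rib to make a T-section. Keep K = 2 throughout.

6. Record force and video over repeated insertions into fresh tissue at realistic angles. A flat, secured phantom can hide slipping and rolling. An abrupt force drop marks puncture, while bowing without that drop marks buckling. Compare any failure loads with predictions for K = 0.7, 1 and 2 to see how your tip is really held.

Do make that check, because the evidence is limited to excised ganglia and the mechanism is partly inferred. Other nerves, breathing motion and designs exactly at the limit remain untested. For perpendicular entry into flat, stable tissue, K = 0.7 may still be adequate.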